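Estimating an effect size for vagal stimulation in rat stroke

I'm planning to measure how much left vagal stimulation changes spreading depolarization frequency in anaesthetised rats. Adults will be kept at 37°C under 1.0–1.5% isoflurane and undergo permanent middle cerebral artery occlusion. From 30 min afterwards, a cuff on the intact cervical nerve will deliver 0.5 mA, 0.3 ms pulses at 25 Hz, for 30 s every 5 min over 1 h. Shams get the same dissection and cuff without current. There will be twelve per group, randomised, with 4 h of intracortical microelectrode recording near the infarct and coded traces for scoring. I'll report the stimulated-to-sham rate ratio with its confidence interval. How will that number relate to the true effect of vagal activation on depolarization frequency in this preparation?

One question is whether circulatory changes could distort the comparison. Stimulating an intact vagus can slow the heart, lower pressure and alter breathing, and peri-infarct tissue is sensitive to perfusion. At these settings on the left side, such changes are usually modest and recover soon after each train, and trains occupy only a tenth of the treatment hour. Sustained hypotension or hypoxia would be needed to shift the counts much. More fundamentally, these responses are consequences of vagal activation, so they belong to the effect you are estimating. Recording pressure and blood gases will help you interpret the mechanism.

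The sham cuff could also irritate the nerve, but brief handling shared by both arms is unlikely to rival an hour of repeated trains.

Timing deserves a definition in advance. Events before stimulation begins cannot respond, so leave them out of the ratio. If suppression fades after the last train, a whole-recording ratio will be closer to one than the ratio during treatment, although each is valid for its own period.

Your ratio should therefore be a fair estimate of the total effect of this stimulation regimen, in isoflurane-anaesthetised rats, over the period analysed, with no substantial built-in bias. Calculate it from stimulation onset using animal-level counts and a negative binomial model, and also show the treatment hour and later period separately. With roughly five to ten events per sham rat, expect a 95% interval spanning roughly a factor of 1.4–1.6 either way. It will not separate direct neural effects from circulatory ones.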